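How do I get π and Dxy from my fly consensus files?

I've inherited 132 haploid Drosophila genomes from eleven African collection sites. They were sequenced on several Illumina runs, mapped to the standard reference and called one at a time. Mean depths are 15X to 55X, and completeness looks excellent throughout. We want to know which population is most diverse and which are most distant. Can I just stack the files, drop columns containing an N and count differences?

The nearly fourfold spread in depth is what stands out. Shallower genomes tend to resemble the reference and each other too closely, probably because divergent reads map badly and callers lean toward the reference. Excellent completeness doesn't rule this out. Dropping every column with an N may flatten the trend, but variable columns fail most, so you could lose most of your polymorphism. Choose genomes by depth and live with the Ns.

1. Clean each genome separately. Start by excluding reads below mapping quality 20, calls below consensus quality 30, heterozygous calls, bases within 5 bp of indels and long tracts shared with relatives.

2. For every pair, divide the differences by the number of sites called in both, including invariant sites.

3. Plot depth against distance to the reference and mean distance to a fixed panel. The panel should be about equally related to all eleven populations, or ancestry could imitate depth.

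4. Put your cutoff where distance stops climbing appreciably. This step matters most. The evidence comes from one species and one style of pipeline, so use your own curve.

5. With the genomes that pass, average distances within populations for π and between them for Dxy, arm by arm.

6. Where fewer than two pass, report that population's π divided by π for similar-depth genomes from one well-sampled population, over the same regions.

7. Plot again. If the leftover slope rivals your population differences, you can multiply distances by f(standard depth)/f(observed depth), where f is your fitted curve.

8. Repeat without admixed tracts and inverted chromosomes, since inversions can raise diversity across a whole arm.

To test any column filter, tighten it gradually while tracking polymorphic sites, π and distance to the reference. Falling per-site values mean it is selectively removing variation. Even your deepest genomes may understate absolute diversity, so emphasize relative comparisons.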